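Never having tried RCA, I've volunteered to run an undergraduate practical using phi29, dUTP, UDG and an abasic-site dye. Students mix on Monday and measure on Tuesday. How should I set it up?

Use a ready-made circle and aim for a yes-or-no result, since overnight reactions tend to plateau.

1. Anneal M13 single-stranded DNA to a phosphorothioate-protected primer beforehand.
2. For each 20 µL reaction, use phi29 buffer, 10 ng template, 5 units phi29, 1 unit UDG, about 10 µM dye and 250 µM each dNTP, replacing about 1% of the dTTP with dUTP. High fractions light up sooner but can finish dimmer, possibly because crowded dyes quench each other. Keep the master mix on ice.
3. Have students prepare complete, no-template, no-UDG and no-dUTP tubes, pipetting at least 2 µL each time.
4. Incubate overnight at 30 °C, tightly capped and dark.
5. Read at the dye's wavelengths. Only the complete reaction should be bright.

Rehearse with the same timings, comparing 0.5, 1, 2, 10 and 25% dUTP since your optimum may differ, and keep spare positives. If the no-template tube glows, use less polymerase or program a 65 °C, ten-minute stop after four hours.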